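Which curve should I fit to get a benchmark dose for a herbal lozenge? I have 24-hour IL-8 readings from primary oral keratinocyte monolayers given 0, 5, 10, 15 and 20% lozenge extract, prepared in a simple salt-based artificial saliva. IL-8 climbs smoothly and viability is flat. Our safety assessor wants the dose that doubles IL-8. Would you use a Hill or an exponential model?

Data like yours arise from adding more extract to the medium, which increases lozenge and saliva together. Salt-only saliva at 5–20% can itself drive IL-8 up in such monolayers, by as much as about 15-fold, without reducing viability. Neither curve can separate those causes, so your benchmark dose might describe the saliva.

Before fitting, test lozenge-free saliva at 1, 2.5, 5, 10 and 20%, assaying supernatants neat, 1:5 and 1:25. Divide by the medium-only value and take the highest percentage inside a tolerance preset from control scatter. If none qualifies, extract in medium or pilot full-thickness tissue, where saliva seems not to raise IL-8 consistently.

Now repeat the dose series with total saliva fixed. Fit extract divided by matched blank against lozenge dose, and find where that ratio reaches two. Report absolute concentrations and the blank-to-medium ratio too.

Dividing by a very high blank is not enough, because background can mask a response. Check that a known inflammatory stimulus still works. The size of this background is poorly established, so measure it in several donors.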